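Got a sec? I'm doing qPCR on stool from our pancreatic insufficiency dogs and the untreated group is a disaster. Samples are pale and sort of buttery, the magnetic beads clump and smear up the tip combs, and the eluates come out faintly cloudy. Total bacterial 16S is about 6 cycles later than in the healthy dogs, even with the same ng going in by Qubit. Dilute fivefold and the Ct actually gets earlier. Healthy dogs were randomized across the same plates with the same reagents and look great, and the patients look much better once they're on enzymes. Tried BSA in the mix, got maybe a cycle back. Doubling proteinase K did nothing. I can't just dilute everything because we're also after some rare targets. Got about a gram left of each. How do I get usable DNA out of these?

Undigested fat is almost certainly fouling the beads and carrying inhibitors into your eluates, so remove it before binding. I'd wash the stool before lysis with chloroform:methanol, which dissolves fat while DNA mostly stays with the solids:

1. In a fume hood and compatible tubes, mix 100 mg of homogenized stool vigorously with 1 mL of 2:1 chloroform:methanol for 30 seconds, then vortex for 10.
2. Spin for 5 minutes at 2,000 rpm, faster if the solids don't separate. Discard both liquid phases as halogenated waste, keeping all solids, including any at the interface.
3. Dry at 40 °C for 10 minutes, or until the solvent is gone.
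4. Bead-beat in your usual lysis buffer, then continue with any inhibitor removal step and bead binding. Add an extra wash and keep the elution volume unchanged.

This is a cat stool method, and recovery of bacterial DNA or from frozen samples is uncertain, so compare it with defatting after lysis. For that, spin the lysate at about 13,000 g for 5 to 10 minutes at 4 °C (room temperature if your buffer precipitates). Pipette from beneath the fat cap, mix with an equal volume of 24:1 chloroform:isoamyl alcohol, and spin for 5 minutes. Keep the upper layer, repeating if it's cloudy.

Pilot both against your current method on two bad samples and one healthy one, using about 300 mg each. Run the eluates neat and at 1:5, with a fixed spike of unrelated control DNA. You want the dilution about 2.3 cycles later than neat, and the spike within a cycle of its value in water. The spike can't reveal lost DNA, so check that known positives amplify at least as early. Recheck Qubit too, since cloudy eluates can distort the readings.

If the eluates clear but still inhibit, bile salts or polysaccharides are the next suspects, so try a Zymo OneStep inhibitor removal column and an inhibitor-tolerant mix such as TaqMan Environmental Master Mix 2.0. If the beads still clump, or you can't use chloroform, put the cold-spun lysate through PowerFecal Pro columns. As a last resort, use the smallest dilution that works and run more replicate wells for the rare targets.

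Use the final method on every group, including healthy and treated dogs, because otherwise extraction differences could look like a treatment effect.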